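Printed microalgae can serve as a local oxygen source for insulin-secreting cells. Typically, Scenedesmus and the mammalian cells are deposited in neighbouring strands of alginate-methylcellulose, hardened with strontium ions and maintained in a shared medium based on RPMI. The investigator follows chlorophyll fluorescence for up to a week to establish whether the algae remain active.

The vulnerable moment is the passage from strontium to the shared medium. Made directly, it can kill the algae over several days, however compatible the ingredients seem and however normal the print first appears. Immediately after removing the crosslinker, submerge the whole construct for five minutes in ammonium-free TRIS-phosphate algal medium, and only then add the shared medium. Brief rinsing gives little protection. The mechanism is unknown and the evidence rests on one strain, so confirm the benefit by following greening and photosynthetic yield in soaked and unsoaked constructs through day seven.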